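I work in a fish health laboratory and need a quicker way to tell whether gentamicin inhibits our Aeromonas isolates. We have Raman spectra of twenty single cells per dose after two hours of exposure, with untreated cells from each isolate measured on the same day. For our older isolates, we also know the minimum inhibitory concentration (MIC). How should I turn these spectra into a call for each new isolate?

Let each cell vote. Near the MIC, susceptible cells can move either way along one spectral signature or stay put, so means cancel and a straight boundary misses one responding group. Subtract the same-day, same-isolate control mean from every spectrum. Using known susceptible isolates, train a radial-kernel support vector machine to distinguish inhibitory exposure from no exposure. Call a dose inhibitory when most new cells are classed as affected. This behaviour is known from limited E. coli work, so compare voting with averaging on withheld Aeromonas isolates.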